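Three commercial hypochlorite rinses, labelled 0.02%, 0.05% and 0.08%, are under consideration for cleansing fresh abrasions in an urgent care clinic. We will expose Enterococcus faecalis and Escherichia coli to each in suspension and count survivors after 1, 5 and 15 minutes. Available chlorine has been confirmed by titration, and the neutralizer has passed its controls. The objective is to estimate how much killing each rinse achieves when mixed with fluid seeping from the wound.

Inocula will be prepared in peptone broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2), replacing standard diluent. Mixing inoculum, 3 g/L albumin and finally rinse at 1:1:8 gives 2 g/L peptone and 0.3 g/L albumin. Primary estimates will use this load because chlorine consumption depends more on composition than on total protein. Against equally diluted acute exudate, low albumin alone inflates killing, whereas albumin plus erythrocytes can mask it. Evidence for the match is limited, so we will check a partially effective rinse against real exudate.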